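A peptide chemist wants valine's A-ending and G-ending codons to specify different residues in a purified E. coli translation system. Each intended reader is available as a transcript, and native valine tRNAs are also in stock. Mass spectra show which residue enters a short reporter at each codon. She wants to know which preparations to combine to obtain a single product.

Each peptide records one contest. If tRNA i has charged concentration cᵢ and acceptance efficiency kᵢ, its expected share is cᵢkᵢ/Σcⱼkⱼ. At equal concentrations, only relative efficiency matters.

Mismatches lower k, but native modifications probably raise it, so a mismatched native tRNA can rival a matched transcript. Hyperaccurate ribosomes help only partly, rejecting third-position G:A (anticodon first) while tolerating C:A. Replacing only broad wobble readers therefore leaves an uneven contest.

Use transcripts throughout, with hyperaccurate ribosomes. Label each with a distinct valine isotopologue and calculate shares as corrected peak intensity over the total, because some sharing can persist.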